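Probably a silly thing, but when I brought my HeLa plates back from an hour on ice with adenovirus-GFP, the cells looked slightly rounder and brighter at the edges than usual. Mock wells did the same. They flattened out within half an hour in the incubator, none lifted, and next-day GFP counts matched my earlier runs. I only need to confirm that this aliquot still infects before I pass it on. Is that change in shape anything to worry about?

No, that's nothing to worry about. HeLa cells commonly round up a little on ice because their microtubules depolymerize and their edges retract, which makes them look brighter under phase contrast. Your mock wells did the same, the cells recovered promptly and none lifted, so it all fits an ordinary response to cold.

Your GFP counts matched earlier runs, so the aliquot still infects and there's no need to repeat the test. Keep it at -80°C, pass it on in dry ice, and include the last known titer, the date you checked it and how many times it has been thawed.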